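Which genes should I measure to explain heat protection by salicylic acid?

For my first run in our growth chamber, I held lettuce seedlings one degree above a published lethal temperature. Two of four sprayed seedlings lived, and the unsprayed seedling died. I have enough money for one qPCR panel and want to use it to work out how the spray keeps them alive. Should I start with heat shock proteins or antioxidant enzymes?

A published lethal temperature can rest on one plant, and untreated seedlings may survive a slightly hotter repeat. You therefore don't yet know that there is protection to explain. Your counts give p = 0.6 in a one-sided Fisher's exact test.

Hold off on the panel. Assume some unsprayed plants will live, randomize seedlings equally between spray and control, and heat them together. Six per group reveals only enormous effects, while telling 90% survival from 50% needs about 26 per group. Choose genes once the spray beats those controls.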